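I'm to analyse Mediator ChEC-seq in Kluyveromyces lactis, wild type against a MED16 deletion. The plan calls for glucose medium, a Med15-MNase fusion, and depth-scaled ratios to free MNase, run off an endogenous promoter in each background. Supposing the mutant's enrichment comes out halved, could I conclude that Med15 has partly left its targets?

My divisor is made in the altered cells, and a quotient can't tell me which of its terms changed. I know this from AKT blots, where prolonged inhibitor treatment can shrink the total kinase and so exaggerate phosphorylation measured against it.

Here, doubled free-MNase signal would pass for halved binding. A Mediator deletion can raise that control's expression and cleavage in S. cerevisiae, though in K. lactis I can only suspect it.

So I'll blot both constructs and overlay the scaled controls. If the genotypes disagree, I'll take each gene's upstream 500 bp over the 500 bp centred on its transcription end, within one library, after checking that ends are open and unbound in both strains. I'll score free MNase separately, and infer no loss if it falls as much as the fusion.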